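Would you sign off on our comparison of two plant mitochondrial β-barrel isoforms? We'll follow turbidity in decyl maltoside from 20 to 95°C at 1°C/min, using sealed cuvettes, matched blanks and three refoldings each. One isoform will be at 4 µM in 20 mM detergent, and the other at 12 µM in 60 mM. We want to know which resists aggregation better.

Evaporation is the usual concern on so long a ramp, but sealing the cuvettes deals with it.

I'd hold off because your samples have the same proportions at different strengths. Wherever a protective additive rises in step with the thing it protects, one effect can outrun the other, and strength becomes a second variable in the comparison.

Your second isoform gets triple the protein and triple the detergent. With a barrel in LDAO, scaling up like this raises the midpoint, perhaps because additional micelles keep unfolding chains from meeting. That isn't established for your proteins in maltoside, but the second isoform could win through its recipe alone.

Sharing a 5,000:1 ratio is not enough to make these scans comparable, even with micelles in excess. First scan one isoform at 2.4 to 12 µM in a constant 60 mM detergent. Then scan it at constant ratio, from 2 µM in 10 mM to 16 µM in 80 mM. If it behaves like the LDAO case, the midpoint should fall along the first series and climb along the second. Pick a low protein concentration and a detergent level at which both isoforms fold well and finish their transitions, and run both there at 1°C/min.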